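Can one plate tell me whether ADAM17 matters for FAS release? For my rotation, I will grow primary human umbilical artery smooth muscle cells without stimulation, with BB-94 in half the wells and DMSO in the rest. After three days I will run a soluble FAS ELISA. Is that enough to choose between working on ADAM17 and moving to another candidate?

It is not enough to justify moving on. BB-94 makes little difference to soluble FAS in primary human vascular smooth muscle cells, and neither daily replacement nor switching to GM6001 solves that. ADAM17 knockdown nevertheless lowers it.

If your two halves look similar, set up three sets of cultures: one for each of two independent ADAM17 shRNAs, and one for a non-targeting shRNA. Select them, let them recover, and check ADAM17 depletion by western blot. Then run your ELISA on 72-hour medium and correct for cell counts.

Knockdown has no demonstrated advantage under matched conditions, so include control cells with 10 µM BB-94 or vehicle, keeping solvent and medium changes on the same schedule. Assay a known ADAM17 substrate in those samples, and only trust a negative result if that treatment suppresses it.

If both shRNAs clearly beat the drug, your screen understated ADAM17 dependence. That will not tell you whether the drug missed cleavage or the knockdown acted indirectly, but it is reason enough to spend your rotation on ADAM17.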